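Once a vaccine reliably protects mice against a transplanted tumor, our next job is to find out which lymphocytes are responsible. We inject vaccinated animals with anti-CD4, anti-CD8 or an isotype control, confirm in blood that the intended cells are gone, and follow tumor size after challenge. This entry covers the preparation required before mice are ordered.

1. Stain the challenge stock with each depleting clone, alongside isotype and splenocyte controls. Tumors can carry markers from other lineages, and an antibody that attacks the tumor can hide lost protection.
2. Stain tumor from untreated mice too, excluding host lymphocytes, because expression can change in vivo.
3. If either sample is positive, use a validated target-knockout tumor or transfer negatively selected T cells. Isotype groups and blood counts cannot exclude direct killing.
4. If both are negative, deplete as usual, since the tumor offers no target.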